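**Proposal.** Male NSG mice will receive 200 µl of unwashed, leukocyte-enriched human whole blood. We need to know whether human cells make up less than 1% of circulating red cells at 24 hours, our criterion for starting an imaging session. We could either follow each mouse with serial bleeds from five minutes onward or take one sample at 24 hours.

**Review.** A lone endpoint leaves a long stretch unobserved, during which a quantity can fall and recover without trace. Such a swing is likely here. With this product, human cells appear to be partly sequestered by five minutes, so red cell values normalized to that trough tend to exceed 100% over the next 2–4 hours.

To mislead you, however, the swing would have to enter your calculation or bear on your claim. Your criterion uses human and total red cells in the same next-day sample, and holds whatever route the cells took beforehand. Choose the single bleed, measure the raw human percentage at 24 hours, and proceed with mice below 1%.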